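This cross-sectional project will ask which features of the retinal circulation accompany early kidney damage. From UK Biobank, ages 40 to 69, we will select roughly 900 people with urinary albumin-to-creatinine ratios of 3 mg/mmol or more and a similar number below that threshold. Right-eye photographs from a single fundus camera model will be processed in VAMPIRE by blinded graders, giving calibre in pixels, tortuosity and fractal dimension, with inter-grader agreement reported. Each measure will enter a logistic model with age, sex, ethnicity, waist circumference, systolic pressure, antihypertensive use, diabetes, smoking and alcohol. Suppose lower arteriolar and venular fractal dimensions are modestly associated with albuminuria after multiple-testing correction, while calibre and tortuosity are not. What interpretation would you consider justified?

The design compares two large groups photographed with one camera model, uses blinded graders, and adjusts for the main shared causes of retinal and renal vascular damage. The association also survives correction for multiple testing.

One question is whether the optics of the eye could produce it. Eye length changes magnification, but fractal dimension describes how a pattern fills space across scales, so it is fairly insensitive to simple enlargement. Marked myopia can lower it somewhat, and a cloudy lens can hide fine branches. To create the association, however, these would have to be appreciably more common in people with albuminuria after adjustment. There is little reason to expect eye length to differ that way, and the main links between cataract and albuminuria, namely age, diabetes and smoking, are already in the model. The remaining optical variation should mostly add noise in both groups, slightly weakening a real association. It is therefore an unlikely explanation for this finding.

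Magnification bears more directly on calibre measured in pixels, so that null result means no association was detected, and a small difference in true width remains possible. The tortuosity result likewise gives no evidence of a link in this sample.

The lower fractal dimensions indicate a sparser, less complex network on both the arteriolar and venular sides. That fits microvascular changes occurring in the eye and kidney together, although a cross-sectional comparison cannot establish which came first or whether one causes the other. A modest difference also implies too much overlap between groups to identify affected individuals.

The justified interpretation is that, in these adults aged 40 to 69, reduced retinal branching complexity is modestly associated with albuminuria independently of the measured risk factors, consistent with a shared microvascular process.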